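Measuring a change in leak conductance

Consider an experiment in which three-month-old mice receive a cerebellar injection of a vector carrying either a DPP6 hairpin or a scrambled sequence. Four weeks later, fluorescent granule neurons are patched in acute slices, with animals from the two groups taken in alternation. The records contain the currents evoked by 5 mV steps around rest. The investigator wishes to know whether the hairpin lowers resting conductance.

These neurons matured in the animal long before the injection. Age becomes a concern in granule neurons cultured from pups, which are still changing electrically at 8–10 days in vitro. A DPP6 knockdown can look weak at that stage even against matched controls, so such cultures are best recorded on days 14–18. Adult slices need no such wait, and the ordinary comparison applies. Calculate G = ΔI/ΔV for each cell, average the values within each mouse, and compare the two groups with animals as the replicates.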